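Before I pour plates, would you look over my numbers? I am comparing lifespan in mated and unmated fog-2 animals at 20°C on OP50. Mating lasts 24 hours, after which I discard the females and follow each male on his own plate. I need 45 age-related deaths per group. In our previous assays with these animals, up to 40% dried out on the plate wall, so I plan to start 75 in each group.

Your plan is sound. A different allowance would be needed for fog-2 females, which can lose about half their number to vulval rupture as virgins, or to internal hatching after mating, although labs differ on this. You are following males, which have no vulva and carry no embryos, so neither loss can occur. Males do leave food in search of mates, making desiccation the right thing to budget for. Divide 45 by your retention of 0.60 and start 75 per group. Log losses by cause to check that your rate holds.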